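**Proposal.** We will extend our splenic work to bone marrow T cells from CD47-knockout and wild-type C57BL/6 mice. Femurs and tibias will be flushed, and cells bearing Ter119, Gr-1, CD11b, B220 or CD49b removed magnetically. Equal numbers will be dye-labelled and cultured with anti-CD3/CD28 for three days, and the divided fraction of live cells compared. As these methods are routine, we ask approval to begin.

**Review.** The plan treats every cell emerging from a procedure as the intended kind. Procedures seldom reach all their targets, and a pooled result blends the missed cells with the rest. Neuroscientists meet this when deleting a receptor with Htr3A-Cre: many marked neurons keep their receptor currents, for unknown reasons, and averaging them in shrinks the effect.

Here the likely escapers are immature NK cells lacking CD49b, CD11b and B220. In splenic preparations they are more numerous without CD47, and they divide during anti-CD3/CD28 culture, particularly in knockouts. Marrow may differ, but NK cells develop there, so I suspect that their division could pass for a stronger knockout T-cell response or conceal a weaker one.

Before starting, please stain preparations from both genotypes for viability, CD3, CD4, CD8 and NK1.1. Report CD3−CD4−CD8−NK1.1+ cells as a percentage of live singlets, which should show whether carryover differs. If it does, consider sorting CD4+ and CD8+ cells from both groups. In either case, repeat the stain at harvest and measure division only in NK1.1-negative CD4+ and CD8+ cells.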